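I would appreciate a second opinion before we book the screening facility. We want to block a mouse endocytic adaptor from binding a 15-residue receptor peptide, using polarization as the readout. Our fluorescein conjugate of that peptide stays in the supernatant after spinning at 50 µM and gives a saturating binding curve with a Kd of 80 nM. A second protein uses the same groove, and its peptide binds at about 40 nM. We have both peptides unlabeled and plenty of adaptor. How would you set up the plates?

Use the labeled receptor peptide you already have. Moving the dye to another partner is worthwhile when the peptide of interest becomes insoluble on labeling, or binds so weakly that it stays mostly free at affordable protein concentrations. Your conjugate is soluble far above working levels and binds at 80 nM, so neither problem applies. A twofold gain in affinity would not justify a new tracer, and yours reports directly on the interaction you care about.

Start with 10 nM tracer and aim to have half of it bound. Total adaptor is Kd × f/(1 − f) + f × L, where f is the bound fraction and L is total tracer, giving 85 nM. Repeat the binding curve in your plates at the screening DMSO concentration and adjust if needed.

Titrate unlabeled receptor peptide to about 2 µM and check that polarization falls toward the free-tracer level. Include that positive control, tracer alone and DMSO controls on every plate. Fit hit titrations with the full competitive equilibrium, then confirm them by pull-down.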